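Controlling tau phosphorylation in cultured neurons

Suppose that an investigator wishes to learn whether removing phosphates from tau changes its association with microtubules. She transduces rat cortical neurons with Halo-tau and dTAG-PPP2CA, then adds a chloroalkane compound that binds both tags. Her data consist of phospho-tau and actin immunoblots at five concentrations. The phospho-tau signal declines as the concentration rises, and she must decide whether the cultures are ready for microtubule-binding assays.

A phospho-antibody signal depends on both the amount of protein and the fraction modified. Chloroalkane Halo-dTAG bridges can reduce the former without detectably changing the latter. The transcription factor TFEB illustrates the danger: its Halo fusion fades without shifting, although the same phosphatase dephosphorylates it rapidly through a non-covalent bromoTAG-dTAG bridge. This failure is not universal and its mechanism is unsettled, so tau must be tested directly.

The investigator should titrate the compound in cultures expressing equal levels of active PPP2CA, inactive H118Q or dTAG alone, with lambda-treated lysate as a mobility standard. Each lane yields two quantities:

Abundance = entire tau signal / loading control

Site phosphorylation = phospho-tau / total tau

Dephosphorylation is accepted when faster migration or reduced site phosphorylation depends on both compound and active enzyme. Fading in all three cultures signifies depletion. If only fading occurs, she should retain the enzyme, retag tau with bromoTAG, and validate the bridge BDPIC, starting at 100 nM for two hours. Co-immunoprecipitation and ligand competition should confirm bridging before functional assays begin.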